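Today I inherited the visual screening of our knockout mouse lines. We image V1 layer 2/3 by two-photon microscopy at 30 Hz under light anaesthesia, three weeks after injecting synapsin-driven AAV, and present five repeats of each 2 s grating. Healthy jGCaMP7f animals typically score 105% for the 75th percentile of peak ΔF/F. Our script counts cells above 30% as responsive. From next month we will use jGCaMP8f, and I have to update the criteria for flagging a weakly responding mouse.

The usual approach would be to keep the benchmark because both indicators are "fast", or raise it because jGCaMP8f responds more strongly to one spike. Either would have me flagging healthy mice. With gratings at 30 Hz, jGCaMP8f reaches only about 0.4 times the jGCaMP7f peak, whereas jGCaMP8m reaches about 0.85 times and jGCaMP8s about 1.9 times. Frames 33 ms apart miss brief peaks, and faster decay with a more linear response probably reduces build-up during spike trains.

First, I will match the analysis. I will subtract 0.7 times the neuropil signal, calculate (F − F0)/F0 with F0 averaged over the 0.7 s before onset, and take each cell's peak during its preferred grating. Cell inclusion and the five trials stay fixed.

Second, I will move the benchmark, which matters most. Multiplying 105% by 0.4 gives roughly 40%. Trimming it to 80% would still leave normal animals at half the target.

Third, the 30% floor has to go, since it would discard many real responses. I will require a stimulus-evoked increase by one-way ANOVA at P < 0.01. For decay measurements, the trial-averaged peak must also exceed baseline by four standard deviations. Responsive fractions need their own norm, as 8m and 8s reveal more cells than 8f or 7f.

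Fourth, I will score healthy jGCaMP8f controls individually and derive the flagging limits from their spread. The ratio rests on few animals and only locates the centre.

Fifth, I will image a narrower field at about 120 Hz, keep every fourth frame and compare peaks. Blank periods get identical treatment because noise also inflates maxima. Sampling may explain only part of the drop, so faster scanning may not undo it.

If we change frame rate, stimulus, cell type or expression method, or move to awake mice or time-averaged scores, I will remeasure the ratio.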